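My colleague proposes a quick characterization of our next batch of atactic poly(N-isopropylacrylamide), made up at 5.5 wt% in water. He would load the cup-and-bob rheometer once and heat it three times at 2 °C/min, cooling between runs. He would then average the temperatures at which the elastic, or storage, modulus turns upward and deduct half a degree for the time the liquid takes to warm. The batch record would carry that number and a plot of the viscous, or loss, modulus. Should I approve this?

Ask for a revision, chiefly to the heating rate. At 1–2 °C/min, this solution in a cup and bob shows its upturn at a lower recorded temperature than under slow heating. His deduction would push a low reading lower, and averaging cannot remove that bias. His plot would also miss the dip in loss modulus, which disappears in this system at 2 °C/min.

Reusing one loading adds a separate difficulty, since the three runs would have different thermal histories.

He should use four fresh portions, two at 0.2 °C/min and two at 2 °C/min, all at 5 rad/s and 10% strain. Experience elsewhere is mixed, and these runs will show which way, and how far, the onset moves on your rheometer. Any gap larger than the scatter between duplicates means slowing down until the onset no longer moves. A faster routine is acceptable only if it also preserves the features the record needs.

Approve the revised version, with the batch value and plot taken from the 0.2 °C/min runs and nothing deducted.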